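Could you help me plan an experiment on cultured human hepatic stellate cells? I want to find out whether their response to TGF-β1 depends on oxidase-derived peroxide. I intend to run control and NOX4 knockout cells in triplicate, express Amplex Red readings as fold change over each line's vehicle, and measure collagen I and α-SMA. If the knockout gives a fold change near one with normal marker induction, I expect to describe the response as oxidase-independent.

A flat peroxide response with intact markers can arise when NOX4 supplies the TGF-β-induced increase but NOX1 is able to sustain activation without it. That happens in cultured human stellate cells, with no increase in NOX1 expression. In pooled CRISPR-edited hTERT-HSC, basal H₂O₂ is also elevated, so a fold change of one can conceal plenty of peroxide. Labs do not all get the same result, so I would test your cells as follows.

1. Profile the other oxidases by RT-qPCR and immunoblot, keeping any that you can detect as candidates, even if unchanged.
2. Transfect both lines with scrambled siRNA or siRNA against NOX1 or your other candidate, and verify protein depletion.
3. Apply vehicle or 2 ng/mL TGF-β1, measuring peroxide at 24 hours and markers at 48.
4. Replace fold changes with H₂O₂ / (mg protein × hours), compared across genotypes.

Impairment only after both oxidases are depleted means redundancy, which you should confirm with single and combined knockdowns in unedited cells and a second line. Leave "oxidase-independent" out of your description unless induction survives while absolute H₂O₂ is low.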